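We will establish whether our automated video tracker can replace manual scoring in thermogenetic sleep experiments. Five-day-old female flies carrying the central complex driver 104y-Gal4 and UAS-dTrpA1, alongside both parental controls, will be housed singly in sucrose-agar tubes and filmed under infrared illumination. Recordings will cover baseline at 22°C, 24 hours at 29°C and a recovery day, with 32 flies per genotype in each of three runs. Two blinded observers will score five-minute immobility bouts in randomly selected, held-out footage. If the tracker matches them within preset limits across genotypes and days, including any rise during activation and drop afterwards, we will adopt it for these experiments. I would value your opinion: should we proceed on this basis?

What is being tested is whether software can reproduce human scoring of five-minute immobility bouts, and each risk has to be weighed against that aim.

The most obvious concern is that immobility during activation may not be sleep. The 104y driver is expressed beyond the dorsal fan-shaped body, and stimulating those neurons could suppress movement for other reasons. Tracker and observers would then agree while both mislabelled the state. That would threaten a claim about sleep induction or homeostasis, but manual scoring has exactly the same limitation. It does not affect whether one method can replace the other, so arousal testing is unnecessary for this decision.

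A more relevant risk is error that depends on condition. Warmth changes locomotion, condensation could obscure tubes at 29°C, and activated flies might groom, twitch or adopt postures that a tracker treats as stillness. Validation on baseline footage alone would miss these effects. Here, however, agreement is required across genotypes and days, including the rise and subsequent drop, so discrepancies should appear where they matter. The parental controls also test performance under heat without driver-dependent activation.

Agreement could be inflated if the tracker were tuned on the evaluation clips or the observers knew its output. Held-out footage, blinding and preset limits address that. Movements too small for the camera would escape both methods, but the replacement would lose nothing relative to manual scoring of the same video. Infrared illumination allows night-time scoring with little visual disturbance, and any slight warming would affect the flies seen by both methods equally.

No identified risk undermines the comparison, so proceed as planned. If the preset limits are met, the tracker can be adopted with fairly high confidence as a substitute for manual immobility scoring in these genotypes and recording conditions.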